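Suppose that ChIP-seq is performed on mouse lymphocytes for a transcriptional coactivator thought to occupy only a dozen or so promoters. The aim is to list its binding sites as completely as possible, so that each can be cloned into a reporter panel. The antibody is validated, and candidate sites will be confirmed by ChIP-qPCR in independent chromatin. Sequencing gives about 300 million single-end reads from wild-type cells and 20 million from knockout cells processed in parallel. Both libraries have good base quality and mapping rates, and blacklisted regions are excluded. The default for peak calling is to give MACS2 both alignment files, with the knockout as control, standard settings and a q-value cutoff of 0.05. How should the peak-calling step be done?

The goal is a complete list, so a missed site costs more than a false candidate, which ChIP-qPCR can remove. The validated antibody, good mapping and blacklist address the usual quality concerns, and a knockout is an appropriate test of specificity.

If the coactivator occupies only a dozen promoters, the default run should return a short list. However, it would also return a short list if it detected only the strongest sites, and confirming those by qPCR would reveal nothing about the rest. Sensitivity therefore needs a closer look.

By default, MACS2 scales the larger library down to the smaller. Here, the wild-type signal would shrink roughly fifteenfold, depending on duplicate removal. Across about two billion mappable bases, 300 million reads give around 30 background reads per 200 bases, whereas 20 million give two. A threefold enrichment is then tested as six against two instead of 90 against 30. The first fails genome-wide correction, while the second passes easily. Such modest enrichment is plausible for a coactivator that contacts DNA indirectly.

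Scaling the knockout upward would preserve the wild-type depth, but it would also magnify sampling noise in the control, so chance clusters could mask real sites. Omitting the knockout is also unattractive, since such a deep library could make thousands of mildly biased regions significant and bury a dozen true sites. The remaining option is to balance the inputs before MACS2 sees them, and the issue is whether this differs from its internal scaling.

On paper, it should offer no gain, because the expected counts are similar. Only experimental results suggest otherwise, and the calculation above would not predict it. Random subsets close to the control's depth can reveal genuine peaks that the complete library misses, sometimes nearly doubling a short list. Support for this is limited, and the mechanism has not been established, so the effect should be measured in these data.

I recommend sampling a tenth of the wild-type alignments five times with different seeds, giving about 30 million reads each. Call every sample against the knockout with standard settings and q = 0.05, and retain the peaks found consistently. Run the complete library alongside them purely for comparison. If it returns fewer sites, it should not define the reporter panel. Because the samples share one library's artifacts, their agreement nominates candidates, and the ChIP-qPCR in independent chromatin decides which to clone.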